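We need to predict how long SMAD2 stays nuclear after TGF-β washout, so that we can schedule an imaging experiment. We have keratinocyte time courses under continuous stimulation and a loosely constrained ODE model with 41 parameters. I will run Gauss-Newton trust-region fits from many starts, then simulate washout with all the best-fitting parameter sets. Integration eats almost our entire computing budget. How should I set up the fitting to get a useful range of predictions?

Too few good fits could hide plausible washout behaviors. To collect more, solve each trust-region subproblem only in the span of the gradient and the Newton direction, obtaining the latter by SVD least squares. The tempting full-dimensional exact solution usually buys fewer successes per gradient evaluation, probably by trusting Gauss-Newton's inaccuracies too closely.

Reports from different groups conflict, so test both on matching starts. Tally fits within two negative log-likelihood units of the combined best, both outright and per gradient evaluation. Build your ensemble with exact steps only if they clearly do better.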